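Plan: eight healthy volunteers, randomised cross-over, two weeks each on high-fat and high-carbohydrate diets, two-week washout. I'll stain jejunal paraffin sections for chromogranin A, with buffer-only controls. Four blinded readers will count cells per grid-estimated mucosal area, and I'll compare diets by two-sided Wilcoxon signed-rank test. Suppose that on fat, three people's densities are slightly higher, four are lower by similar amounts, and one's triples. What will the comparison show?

My first thought is whether the person whose density triples could carry the whole comparison. That person would certainly move the mean: a 200% rise shared across eight people adds about 25% if their baselines are similar. But the signed-rank test uses only the order and sign of the differences, so that influence has a ceiling. The largest change gets rank 8 whether it is a tripling or only just the biggest.

The ranks total 36, and with no diet effect I expect about 18 on each side. For two-sided significance at 0.05 with eight pairs, the smaller sum must be 3 or less. The four decreases must total at least 1 + 2 + 3 + 4, or 10, even in the arrangement most favourable to an increase, and that gives p of about 0.31. Since the small rises and falls are similar in size, I expect their ranks to interleave, giving roughly 20 for the increases and 16 for the decreases. The outlier cannot bring that anywhere near the threshold.

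I also wonder whether the tripling reflects the tissue sampled, since endocrine cells are unevenly distributed between crypts and villi, and section orientation changes the area counted. Four readers would all see the same sampling error. That makes the sections worth another look, but it cannot change the test result. Dropping that person leaves three rises and four falls, which is equally unremarkable.

I expect no significant difference between diets, with p most likely around 0.7 to 1 and a median paired change near zero. I would plot all eight pairs and describe the tripling as one unexplained individual observation. The result gives no evidence of a consistent change in chromogranin A-positive cell density over two weeks, although eight people cannot exclude a modest effect or an occasional strong responder.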